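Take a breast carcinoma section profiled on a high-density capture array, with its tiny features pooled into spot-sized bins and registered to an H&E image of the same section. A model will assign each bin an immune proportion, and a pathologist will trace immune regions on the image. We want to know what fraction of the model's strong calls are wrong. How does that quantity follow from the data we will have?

Start with how each record is made. The array measures every bin, whereas manual tracing is often not exhaustive. On breast cancer sections it can omit whole infiltrates, and finer capture does nothing to change the tracing.

Let A be the number of strong calls inside the traces and U the number outside. Of those outside, some number M lie on real infiltrates. Accepting the traces as positive, the fraction wrong is (U − M)/(A + U). Treating all untraced tissue as negative gives U/(A + U), which is too high by M/(A + U).

The traces cannot reveal M, and the model cannot vouch for itself. Dense lymphocyte infiltrates are recognizable on H&E, however, so an independent reading supplies evidence. The procedure follows from that.

1. To locate likely omissions, map expression-only and image-only immune estimates, weighting 50 × 50 micron patches by their overlap with each bin. Screen for untraced regions where both are high. Where just one is high, inspect the H&E and keep the labels meanwhile.
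2. To define the disputed calls, select untraced bins predicted above Q3 + 1.5 × IQR.
3. Because a grade needs a background, add equally many random other bins from that slide. Add traced bins, where available, to represent accepted infiltrates.
4. To present all groups alike, crop 100 × 100 microns of H&E around each bin.
5. To keep the reading independent, hide group, predictions and traces from a second pathologist, who grades infiltration low, middle or high, coded 1–3.
6. Real detections should outrank background, so test candidates against random bins with a one-sided Wilcoxon rank-sum test.
7. Compare candidates with traced bins, where nonsignificance does not prove equivalence.

This recovers real infiltrates among the U calls, without relabeling the whole section. Keep the A calls as true positives, and send the selected bins for grading before counting them as wrong.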